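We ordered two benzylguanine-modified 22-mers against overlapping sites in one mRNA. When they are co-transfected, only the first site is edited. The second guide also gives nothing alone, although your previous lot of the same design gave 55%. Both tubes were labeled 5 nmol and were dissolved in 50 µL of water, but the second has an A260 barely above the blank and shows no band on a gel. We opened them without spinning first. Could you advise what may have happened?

The second tube almost certainly contains little or no guide. The dry pellet may have come loose in shipping and escaped on opening, although we can't exclude an underfilled tube on our side. Your stock should be 100 µM, with an A260 of roughly 20 to 25 at a 1 cm path length. Degraded RNA would still absorb, as would a guide that had lost its benzylguanine.

- Check first for a pellet stuck in the cap or on the wall. Wet those surfaces with the existing solution, warm to 37 °C for ten minutes, vortex, spin and remeasure alongside the first guide.
- If absorbance appears, calculate the concentration from it, confirm a band, and retest the guide alone.
- If it stays near blank, keep the tube and send us the lot number, readings and gel image so we can check the fill records and discuss a replacement. Any remaining old lot can serve meanwhile.

Next time, spin for 30 seconds before opening and measure the A260 before transfecting.

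Confirm that the replacement gives around 55% alone, then co-transfect as planned. The overlap is unlikely to matter, since short SNAP-ADAR guides seem to bind briefly and leave while the edit stays. If editing does drop, adjust their total dose and ratio first. Transfect a day apart or consider one longer guide only if the drop disappears with a nonoverlapping benzylguanine partner at the same dose.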